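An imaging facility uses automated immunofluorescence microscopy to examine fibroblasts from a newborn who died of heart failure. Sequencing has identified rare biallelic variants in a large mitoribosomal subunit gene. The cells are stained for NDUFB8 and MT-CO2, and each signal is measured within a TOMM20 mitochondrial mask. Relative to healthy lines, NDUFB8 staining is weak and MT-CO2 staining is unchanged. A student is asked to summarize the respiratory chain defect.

Question 1: Do the images show that complex IV is spared?

Answer: No, its status is undetermined. Although mtDNA-encoded, MT-CO2 can remain normal in mitoribosomal disease despite complex IV deficiency. How often is unknown.

Question 2: What should the student add?

Answer: The student should measure nuclear-encoded COX4 and complex IV activity. Reproducibly low COX4 shows reduced abundance, and activity below the reference range shows deficiency. "Spared" requires normal activity and several normal subunits.

Question 3: Does unchanged MT-CO2 argue against the variants?

Answer: No, it can accompany even a fatal combined deficiency.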